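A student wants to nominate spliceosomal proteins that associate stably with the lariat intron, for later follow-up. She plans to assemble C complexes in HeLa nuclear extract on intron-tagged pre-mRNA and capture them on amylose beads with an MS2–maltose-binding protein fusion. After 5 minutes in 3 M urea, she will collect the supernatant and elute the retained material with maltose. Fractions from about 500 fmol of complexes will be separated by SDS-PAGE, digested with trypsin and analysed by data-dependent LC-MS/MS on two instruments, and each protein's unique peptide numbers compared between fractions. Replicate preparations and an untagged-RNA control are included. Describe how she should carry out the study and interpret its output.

A captured complex experiences five minutes in which weak contacts loosen and released proteins diffuse away, while tightly packed RNA–protein cores tend to survive. Its tether experiences the same urea, so unfolding of MBP could release intact lariat particles into the supernatant. However, 3 M is near the beginning or middle of MBP's unfolding transition, unfolding is slow, and bound amylose stabilises it. Most should remain attached during so brief an exposure, provided handling does not prolong it.

The proteins are then denatured and digested, and their unique peptide counts depend on length, ionisation and sampling as well as abundance. Comparing each protein with itself across fractions cancels much of that bias. Counts can still saturate or fluctuate enough to obscure small differences, but are unlikely to reverse a strong, repeated enrichment. That is adequate for nomination, and 500 fmol is ample.

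She should proceed, accumulating C complexes with a substrate blocked at the second step, washing them, timing the urea treatment consistently, and rinsing promptly before maltose elution. An RNA gel of both fractions should confirm that the lariat is retained and show where the 5′ exon goes. She should process equal proportions of the fractions identically and compare counts within each instrument. Proteins repeatedly favouring the maltose eluate, well above the untagged control, are her candidates. Those favouring the supernatant are more readily released, while even splits or very few peptides are inconclusive. Retention indicates stable membership of the lariat-containing particle, possibly through snRNAs or other proteins, so direct RNA contact remains for follow-up.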